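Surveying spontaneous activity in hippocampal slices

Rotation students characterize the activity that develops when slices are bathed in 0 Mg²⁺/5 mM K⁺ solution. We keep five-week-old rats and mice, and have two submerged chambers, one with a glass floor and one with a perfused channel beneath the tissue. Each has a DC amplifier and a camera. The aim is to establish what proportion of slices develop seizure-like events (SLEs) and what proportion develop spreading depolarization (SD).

1. Make a separate prediction for each pairing of animal and chamber. This matters most, because the same solution gives very different outcomes. Rat slices should give little or no SD in either chamber, and SLEs about three quarters of the time with two-sided flow. Mouse slices should give SD about 80% of the time with two-sided flow and 20% on the glass floor. Better oxygenation may explain the chamber effect, but that is unproven.

2. Pick the pairing that supplies your event. Use rats for SLEs, and mice with two-sided flow for spontaneous SD. Ordering younger rats is unlikely to help, as the species gap is present at three weeks. To obtain rat SD, use a true interface chamber or focal potassium.

3. Cut horizontally at 350 μm and perfuse at 5–7 mL/min and 32°C, since the predictions assume those conditions.

4. Monitor CA3 for sixty minutes. Mouse activity takes roughly 35 minutes to begin, and a CA1 electrode misses about half of SDs.

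5. Read voltage and images together, because the initial bursts look alike. In mice, an SLE bursts above 1 Hz for around 40 seconds, shifts the potential about −0.7 mV and brightens all subfields by 2–4% nearly at once. SD shifts it about −3 mV, with 13–18% brightening that advances at 3–4 mm/min. Derive thresholds from your own recordings.

6. Tally both outcomes for every slice, since mouse slices with SD tend to have about half as many SLEs.

7. Verify any absence of SD against mouse slices with two-sided flow. For zero events in n slices, report a 95% ceiling of about 3/n, noting that clustering within animals raises it.

8. Compare your totals with the predictions, which rest on limited evidence and may move with strain, electrode site and SLE definition. Do not apply them to triggered SD or oxygen–glucose deprivation.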